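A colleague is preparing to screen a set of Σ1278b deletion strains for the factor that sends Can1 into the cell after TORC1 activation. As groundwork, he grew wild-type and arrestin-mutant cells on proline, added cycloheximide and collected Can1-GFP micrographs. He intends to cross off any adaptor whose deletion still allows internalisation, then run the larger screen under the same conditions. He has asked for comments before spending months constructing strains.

The growth medium needs changing before any candidate is crossed off. Although proline keeps basal TORC1 activity low, cycloheximide drives Can1 inward on that medium without Art1, Bul1 or Bul2. Deleting YPT6 does not cure this. He could therefore dismiss Bul1/2, which the response requires on ammonium, and build his screen around a different process. The groundwork should be repeated as follows.

1. Use minimal medium buffered to pH 6.1, with 10 mM ammonium sulfate supplying all the nitrogen. Cycloheximide raises TORC1 activity above this baseline too.
2. Leave out arginine, lysine and histidine, and repair auxotrophies with the missing genes. Arginine transport makes Can1 recognisable to Art1, and the other two may do so.
3. Induce Can1-GFP from a galactose promoter, then allow an hour in 3% glucose for it to reach the surface.
4. Treat wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cultures with 50 µg/mL cycloheximide for three hours, keeping untreated partners. Include 5 mM arginine separately as an Art1 control.
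5. Bracket each cell's membrane with two concentric ellipses, and divide the ring's mean intensity by the interior's. Expect treatment to lower this ratio in wild-type and art1Δ cells, but hardly at all without Bul1/2.
6. Immunoblot 30-minute samples for faint, slower ubiquitin conjugates, which should disappear with the responsible adaptors. Verify TORC1 activation by a rapamycin-sensitive Npr1 shift.

If the screen must begin on proline, he should stimulate with ammonium in ypt6Δ strains. That response also needs Bul1/2, but is largely hidden when recycling works.

The proline bypass has little data behind it and no known mechanism, so he should compare his triple mutant on both media and report each separately. Cycloheximide may also hinder recycling on ammonium, so he should not credit vacuolar delivery solely to TORC1.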